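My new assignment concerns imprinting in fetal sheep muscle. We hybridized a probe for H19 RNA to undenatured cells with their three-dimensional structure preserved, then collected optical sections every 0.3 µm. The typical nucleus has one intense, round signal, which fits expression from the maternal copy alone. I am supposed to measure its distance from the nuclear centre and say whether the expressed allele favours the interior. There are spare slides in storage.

Nothing on these slides labels the H19 DNA. In fetal muscle, single H19 spots can lie away from both alleles more often than beside one, however clean they look. That evidence is thin and may not extend to sheep, so I'll test the spare slides.

I'll hybridize a biotinylated probe to the RNA and develop it with tyramide so that the signal survives denaturation. Controls will be an RNase-treated slide and a transcript known to stay at its locus. After briefly permeabilizing again, I'll denature and add a differently coloured locus probe.

In nuclei showing both alleles, I'll calculate d = √(Δx² + Δy² + Δz²) between the centres of the RNA spot and the nearer allele. Three z-steps suggest a cutoff near 1 µm, which the control transcript should meet. I'll report the distances and the fraction within it, keeping nuclei with several spots separate.

If spots consistently adjoin a locus, I'll measure radial position from that DNA signal. If many are distant, even the nearest allele may not be their source. I would then try validated nascent IGF2 RNA as a paternal tag, provided imprinting is independently established here, and presume the untagged copy maternal.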